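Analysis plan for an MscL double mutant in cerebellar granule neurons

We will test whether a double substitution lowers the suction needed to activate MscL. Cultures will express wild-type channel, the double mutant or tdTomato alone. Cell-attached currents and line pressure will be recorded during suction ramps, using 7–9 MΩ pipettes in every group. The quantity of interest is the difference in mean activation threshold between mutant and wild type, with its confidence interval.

The primary outcome will be each cell's mean full-response threshold. First-ramp values are unsuitable because early responses are often partial and can obscure a variant's sensitivity. Averaging all sweeps would also shrink the difference.

Patches will receive repeated ramps to about 150 mmHg, provisionally ten, with rate, rest and maximum count fixed in pilots. Sweeps without baseline recovery will be excluded. An analyst who cannot see construct or pressure will label bursts of small events as partial, and larger, less noisy currents with sharp closure as full. Threshold will be the measured pressure at the first evoked current or distinct slope change, averaged by class within each patch.

Cells will be the replicates. Missing full thresholds will remain missing. Secondary outcomes will be partial thresholds, cycles to conversion and the proportion never converting.

Because this distinction rests on sparse evidence, we will plot thresholds by cycle to assess stability and test their agreement with excised patches, where cytoskeletal support is reduced. Identically stimulated tdTomato controls should lack comparable currents.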